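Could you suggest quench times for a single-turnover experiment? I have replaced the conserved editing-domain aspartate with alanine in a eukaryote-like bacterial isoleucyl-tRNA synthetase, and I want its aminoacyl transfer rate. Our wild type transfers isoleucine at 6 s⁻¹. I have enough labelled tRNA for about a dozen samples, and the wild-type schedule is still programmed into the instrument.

Plan for a slower enzyme, starting near 2 s⁻¹. Although that aspartate lies far from the synthetic site, replacing it can slow synthesis severalfold, so your old schedule could miss the plateau. Unchanged transfer in the *E. coli* mutant does not reliably carry over.

Slower transfer is established for only one orthologue, so check first. Quench at 350 ms and 4.6 s, divide the first background-corrected yield by the second to get f, and calculate k = −ln(1 − f)/0.35 s. Then sample at 0.25, 0.5, 1, 2 and 4 times 0.693/k.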